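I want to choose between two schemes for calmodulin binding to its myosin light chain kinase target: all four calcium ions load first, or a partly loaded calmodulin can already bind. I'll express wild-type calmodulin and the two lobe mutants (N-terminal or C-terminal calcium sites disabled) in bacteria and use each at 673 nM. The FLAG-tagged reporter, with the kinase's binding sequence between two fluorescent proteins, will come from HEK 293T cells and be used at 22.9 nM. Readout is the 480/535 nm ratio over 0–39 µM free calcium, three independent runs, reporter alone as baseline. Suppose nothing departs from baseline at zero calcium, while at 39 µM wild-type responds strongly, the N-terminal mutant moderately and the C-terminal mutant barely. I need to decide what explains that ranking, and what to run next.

The N-terminal mutant can load only its C-lobe, yet it responds, so four bound calcium ions are not required. The C-terminal mutant can load only its N-lobe and barely responds, so that lobe alone binds weakly or changes the reporter's shape very little. The flat zero-calcium readings show that the responses need calcium.

Could the reporter create this pattern? Full-length kinase may have a different affinity, but my question concerns its binding sequence, which the reporter contains. All three calmodulins meet the same construct at roughly 30-fold excess, and flanking fluorescent proteins are unlikely to create calcium-dependent binding. The comparison stands.

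The ranking therefore favours the partly loaded scheme: the calcium-loaded C-lobe provides the main attachment, and N-lobe loading completes the response. Next I'll titrate each calmodulin against the reporter at 39 µM calcium. A mutant that reaches the wild-type plateau at higher concentration simply binds more weakly, whereas one that saturates at a lower plateau forms a complex with a smaller FRET change.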